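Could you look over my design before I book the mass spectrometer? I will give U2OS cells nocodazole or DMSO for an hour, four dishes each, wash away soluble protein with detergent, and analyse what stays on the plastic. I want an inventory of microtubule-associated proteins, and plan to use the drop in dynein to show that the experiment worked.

Use a drop in tubulin and EML4 or MAP4 to show that. In extracted U2OS cells, nocodazole raises dynein, dynactin, BICD2 and LIS1, so an inventory based only on loss omits them, and dynein fails as either a positive or a loading control. Movement to the nuclear envelope is the probable reason, though the contribution of other sites is unsettled.

Rank by depletion, but keep proteins that rise. Image candidates with and without drug, before and after extraction. Accept those that fall and lie on microtubules, and reject no suspected binder until you have seen where it sits.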